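A leaf injected with an acid-loving pectate lyase, an enzyme that digests plant cell walls, can soften within hours. In neutral saline, the same enzyme may barely yellow it. Because these enzymes differ widely in preferred acidity, ranking them in one buffer partly ranks their liking for that buffer.

Timing does something similar in cell fusion assays. A soluble peptide can replace the missing end of a receptor, but the repair looks poor on a schedule suited to the intact receptor, probably because the shortened one engages slowly. In each case, identical treatment leaves the candidates unequally far from the conditions they need.

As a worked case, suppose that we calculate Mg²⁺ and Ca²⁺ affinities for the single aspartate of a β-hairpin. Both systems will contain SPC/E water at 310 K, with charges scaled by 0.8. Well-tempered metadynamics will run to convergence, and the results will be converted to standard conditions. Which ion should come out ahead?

The scaling factor corresponds to the buffer or the schedule, and the ions to the proteins under test. Calcium is the one poorly served, probably because it keeps more charge than magnesium when surrounded by oxygen. Expect a tilt of about 3 kJ/mol towards magnesium, which could be mistaken for a property of the hairpin.

A model ion has no peak performance to seek, so each factor must be anchored to measurement. Simulate acetate first, using 0.80 for Mg²⁺ and 0.85 for Ca²⁺ on both ion and partner in a neutral system. Adjust until the standard binding free energies lie within −7.3 to −3.4 and −6.8 to −2.5 kJ/mol, respectively. Then simulate the hairpin, using acetate's selectivity as the baseline.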